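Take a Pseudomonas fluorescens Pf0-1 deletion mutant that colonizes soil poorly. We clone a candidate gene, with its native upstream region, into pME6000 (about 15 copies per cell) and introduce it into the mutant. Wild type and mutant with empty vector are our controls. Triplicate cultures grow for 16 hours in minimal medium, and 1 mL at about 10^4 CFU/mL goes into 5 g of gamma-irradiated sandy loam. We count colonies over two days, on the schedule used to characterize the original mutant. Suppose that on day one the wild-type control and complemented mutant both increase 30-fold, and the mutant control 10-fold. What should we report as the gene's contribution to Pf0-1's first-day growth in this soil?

A 30-fold increase is about 4.9 doublings and a 10-fold increase about 3.3, so the observed gap is threefold, or 1.6 doublings. Taking both controls to carry empty pME6000, the vector alone cannot explain either the defect or its rescue. However, every strain measured differs from ordinary Pf0-1 by maintaining about 15 plasmid copies and expressing their resistance marker.

The question is whether that burden cancels in the ratio. It would if it removed the same number of doublings from each strain. But soil populations pass through a lag, rapid growth and a plateau, and a shared delay changes which part of that curve is sampled at 24 hours. As a rough illustration, if the vector slowed both strains by 10%, the plasmid-free gap would be about 3.4-fold, whereas if it halved their growth, the gap would be ninefold. Conversely, faster strains nearing the soil's capacity could show a smaller gap. A substantial burden is plausible in nutrient-poor soil, and five doublings in a day is modest for a small inoculum without competitors. Keeping the original sampling schedule therefore does not ensure that the same growth phase is being measured.

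Extra gene copies could also exaggerate the rescue. This matters less, because the complemented strain matches wild type, and the same threefold gap appears between the two controls, neither of which has extra copies.

The report should say that the gene fully restores first-day growth to the vector-control level, a threefold gain in strains carrying pME6000. That figure should not be presented as its contribution in plasmid-free Pf0-1. That estimate needs plasmid-free wild type and mutant, ideally with single-copy chromosomal complementation, sampled several times during the first day. Comparing the 30-fold increase with the original plasmid-free wild-type counts will give an immediate indication of how far the vector has shifted the time course.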